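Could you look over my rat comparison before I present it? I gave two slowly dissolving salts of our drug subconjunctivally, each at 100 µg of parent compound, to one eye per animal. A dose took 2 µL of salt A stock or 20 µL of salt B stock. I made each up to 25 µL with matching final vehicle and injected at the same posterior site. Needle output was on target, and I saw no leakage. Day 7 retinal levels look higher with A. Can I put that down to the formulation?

Yes, provided the difference survives the usual analysis. I would hesitate if one group had received a tiny bleb and the other a large one. With slowly dissolving particles, the compact injection can give several times more retinal drug, possibly because less is swept away by conjunctival blood and lymph. But you brought both doses to 25 µL before injecting, so the stock volumes made no difference to what volume the eyes received.

Treat this as an ordinary two-group comparison. Plot every rat's value, and check that salt was not confounded with operator, dosing day or assay batch. Make sure both groups are quantifiable and expressed as parent compound per gram of retina. Then run Welch's t test on the log concentrations, and back-transform the difference and its 95% confidence interval to show how many times higher A is than B.

If that interval lies above one, report that formulation A gave greater retinal levels at day 7. Include the particle sizes, since they can affect dissolution along with salt identity. You would need more sampling times to claim greater total exposure, but there is no reason to add a volume control.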